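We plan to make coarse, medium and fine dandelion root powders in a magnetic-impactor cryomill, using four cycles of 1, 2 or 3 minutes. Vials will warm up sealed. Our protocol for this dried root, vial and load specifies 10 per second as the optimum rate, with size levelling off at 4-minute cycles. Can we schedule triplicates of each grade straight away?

Condensation would be most people's worry, but warming the vials sealed prevents it. You are also counting on more treatment giving more product, which fails once a process overshoots. Detergent meant to free nuclei from frozen shrimp tissue can instead wreck them, probably because they are already exposed.

In milling, that trap needs excessive rate or time. Root can stall twice as coarse at 15 per second as at 10, despite extra cycles. Your rate is already the optimum, however, and all three durations fall before the plateau, where longer does mean finer.

Book the nine independent loads as planned. With five minutes of precooling and one minute between cycles, allow 12, 16 and 20 minutes per run, plus handling.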